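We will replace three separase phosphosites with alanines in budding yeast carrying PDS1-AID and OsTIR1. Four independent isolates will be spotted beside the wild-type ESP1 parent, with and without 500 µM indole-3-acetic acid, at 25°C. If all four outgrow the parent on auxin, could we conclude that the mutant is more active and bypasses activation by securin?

A chance suppressor would hardly explain four independent isolates.

However, "bypasses" assumes that degradation leaves nothing, and partly removed things often keep working. Trimming one residue from a proteasome docking tail can conceal its role, possibly because the rest still binds.

Here 10–20% of securin can persist, probably activating separase without adequately inhibiting it. Cells can then be sick from excess separase, so your supposedly stronger allele may be weaker. Deleting PDS1 won't decide this, since either kind can worsen its growth. Add these steps:

1. Adjust auxin until the parent grows poorly but measurably.
2. Compare centromeric wild-type ESP1 with empty vector in that parent.
3. If extra ESP1 worsens growth, read better growth as less activity and worse growth as more. If it rescues or does nothing, don't apply this reading.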